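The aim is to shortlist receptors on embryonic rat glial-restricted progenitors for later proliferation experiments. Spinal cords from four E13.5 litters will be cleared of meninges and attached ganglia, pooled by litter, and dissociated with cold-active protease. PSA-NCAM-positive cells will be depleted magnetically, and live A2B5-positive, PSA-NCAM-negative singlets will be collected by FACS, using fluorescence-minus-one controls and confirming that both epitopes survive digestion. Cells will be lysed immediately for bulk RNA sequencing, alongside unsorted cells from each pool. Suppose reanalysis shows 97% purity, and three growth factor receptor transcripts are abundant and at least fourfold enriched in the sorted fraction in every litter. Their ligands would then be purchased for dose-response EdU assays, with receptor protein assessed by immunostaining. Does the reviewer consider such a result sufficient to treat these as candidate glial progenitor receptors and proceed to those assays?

Could the three transcripts come from cells other than the progenitors? Meninges and ganglia, both plausible sources of growth factor receptors, are removed before dissociation, and PSA-NCAM-positive neuronal cells are excluded twice. Digestion could have stripped that marker and let neurons pass as negative, but epitope survival is being confirmed. At 97% purity, the remaining cells would need extremely high expression, and would themselves have to be concentrated by the sort, to produce abundant, fourfold-enriched transcripts in all four litters. I think that unlikely, and the planned immunostaining would expose a signal confined to rare cells.

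The sorted cells also go through antibody labelling, a magnet and a nozzle, which the unsorted cells are spared. Handling can change transcription, but its quickest effects fall mainly on immediate early and stress genes. Cold dissociation and immediate lysis limit the opportunity, so I find it a weak explanation for three abundant receptor messages. With the litter as the replicate and each fraction compared with its own pool, one unusual preparation cannot drive the result either.

Unsorted cord at this age contains many young neurons, so enrichment might reflect a receptor common to dividing neural progenitors. That would matter for a claim of glial specificity, but a receptor need not be exclusive to these cells to drive their proliferation. The unsorted pool also contains the progenitors themselves, which tends to understate their enrichment over other cells. It could cost the shortlist a candidate, but would not add a false one.

What remains unknown to me is whether the transcripts yield protein and whether the ligands promote division. Those are exactly the questions the immunostaining and EdU dose responses will address, at the modest cost of three ligands. Another round of expression profiling would delay those answers without supplying them.

I would not be surprised if one or more ligands did nothing, but I am confident the evidence would justify testing them. I would treat all three receptors as candidates and proceed with the assays as planned.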